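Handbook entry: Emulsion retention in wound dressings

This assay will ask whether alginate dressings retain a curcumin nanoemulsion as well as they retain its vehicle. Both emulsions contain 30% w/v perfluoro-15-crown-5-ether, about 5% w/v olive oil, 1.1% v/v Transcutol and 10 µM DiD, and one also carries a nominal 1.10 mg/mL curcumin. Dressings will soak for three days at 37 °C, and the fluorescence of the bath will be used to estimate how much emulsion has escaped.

First establish whether equal amounts of the two emulsions give equal signals. Curcumin absorbs and emits at 420/525 nm, far from DiD at 644/665 nm, yet this DiD emulsion can be dimmer with the drug. That would make a leaky dressing look retentive. DiR stays comparably bright, although the contrast has had very little replication.

1. Make DiR your first candidate, since it is the better bet in this recipe.

2. For each dye under consideration, prepare curcumin and vehicle emulsions on one day from one dye stock, at least in duplicate. Use the final oil and dye concentration, and change nothing else. Separate batches reveal how much preparation alone affects brightness.

3. Store all batches alike, so that storage differences cannot pass for a drug effect.

4. Read them together, neat and at 1:2, 1:4, 1:8 and 1:16 in water. Divide the curcumin signal by the vehicle signal at each dilution. A shared calibration requires a ratio of 1 within batch variation.

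5. Separately, compare aliquots held for 72 hours at 37 °C with aliquots held at 4 °C. Both DiD and DiR lose signal during this warm incubation, which would make you underestimate release.

6. To limit DiR fading, replace olive oil with Miglyol 812. This reduces the loss in curcumin emulsions containing 25 µM DiR, but some remains. Repeat steps 2 to 5, because matching brightness may not carry over to another oil or dye concentration.

7. If a visible channel is suitable, consider DiI. At 10 µM alongside DiR, it holds its signal through that incubation in either oil. Whether curcumin dims it is unknown, so it also needs steps 2 to 4.

Run the dressings with a dye that matches and withstands the soak. If you must keep one that does not match, first try a separate calibration for each emulsion.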